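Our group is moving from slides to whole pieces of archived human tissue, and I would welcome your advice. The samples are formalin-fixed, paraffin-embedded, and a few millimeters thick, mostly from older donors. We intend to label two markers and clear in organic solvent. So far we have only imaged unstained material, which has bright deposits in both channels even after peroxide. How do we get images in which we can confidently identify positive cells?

Build your protocol around this order: bleach, copper, wash, antibodies, clearing. Slide protocols put copper after the antibodies, but copying that into thick, cleared tissue weakens true labeling together with the deposits, possibly for good.

Prepare 10 mM copper sulfate in 50 mM ammonium acetate at pH 5. When the bleached samples have had two PBS washes of an hour each, immerse them for three hours in darkness, gently shaking at room temperature. Wash twice more for an hour each and then overnight. Continue with permeabilization, blocking, and labeling at 37°C. This single early treatment keeps pigment subdued over the weeks that follow.

Validate both markers before scaling up, because reports from different laboratories disagree and it is unclear how much the fluorophore matters. Compare pretreated and untreated halves of a sample, alongside no-primary controls, under identical acquisition conditions. Score background and background-subtracted labeling separately, near the surface and deep inside. Only background should decline. For anything already labeled, try copper on a spare piece and expect weaker staining.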